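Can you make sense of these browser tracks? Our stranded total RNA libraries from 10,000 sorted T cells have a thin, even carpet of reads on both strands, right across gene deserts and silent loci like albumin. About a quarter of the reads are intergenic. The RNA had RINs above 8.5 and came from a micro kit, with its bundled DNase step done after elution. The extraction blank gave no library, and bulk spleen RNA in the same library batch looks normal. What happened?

That is almost certainly genomic DNA, which a kit's post-elution DNase can leave behind. DNA covers both strands regardless of expression, and resting T cells have very little RNA per genome. RIN doesn't test for it, and your blank and spleen argue against contaminated reagents.

Confirm with no-RT qPCR on leftover RNA, using an intergenic amplicon and a multicopy repeat, which detects smaller traces. Then digest with fresh DNase, such as TURBO, for 30 minutes at 37 °C and clean up on a small column. Retest before remaking libraries, since DNA can survive a second digest. Next time, use a DNA removal column, as in RNeasy Plus Micro, checking it on your cells first. Dry the RNA column thoroughly, since wash carryover can inhibit DNase.

If no RNA remains, sort again or subtract background estimated from gene deserts. Strongly expressed genes should be usable, but distrust weak or novel transcripts.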